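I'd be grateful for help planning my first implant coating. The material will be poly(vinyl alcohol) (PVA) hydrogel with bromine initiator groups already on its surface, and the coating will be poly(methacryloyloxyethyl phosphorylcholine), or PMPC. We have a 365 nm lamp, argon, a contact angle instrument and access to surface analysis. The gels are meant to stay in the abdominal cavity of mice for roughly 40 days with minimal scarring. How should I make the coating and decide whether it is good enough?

The natural first move is to grow polymer until water spreads completely. Avoid that here. A micrometre of PMPC gives PVA perfect wetting, along with scar capsules in the mouse abdomen several times thicker than those around uncoated gel. A layer only nanometres deep leaves wetting almost unchanged and prevents encapsulation at 40 days. Aim for that layer.

1. Make an aqueous bath containing 500 mM monomer, 50 mM 2-hydroxyethyl 2-bromoisobutyrate, 50 mM CuBr₂/tris(2-pyridylmethyl)amine (1:4) and 10 mM NaBr. The bromoisobutyrate matters most, because it is the free initiator that keeps the tethered chains short. Their nominal length is 500 divided by 50, or ten units, which works although it is not an established optimum.

2. Submerge your gels and bubble argon through the bath for at least 30 minutes.

3. Illuminate at 365 nm for 20 hours, then wash the gels thoroughly.

4. Look for phosphorus on the surface, for example by X-ray photoelectron spectroscopy. A successful batch will have nearly its original contact angle, so do not regraft on the strength of a droplet.

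5. Compare coated and bare gels by optical profilometry, keeping them hydrated and using the same lens and scan area. If the coated ones are much rougher, try extra free initiator first and measure again to see whether it helped. Smoothness alone does not qualify a batch, as bare PVA is smooth and usually ends up encapsulated.

6. Implant three groups for about 40 days: your coated gels, bare gels, and gels carrying only the initiator.

7. At recovery, count the implants that have a capsule and measure capsule thickness in tissue sections.

Accept the coating if it scars less than your bare gels, however ordinary its wetting looks.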